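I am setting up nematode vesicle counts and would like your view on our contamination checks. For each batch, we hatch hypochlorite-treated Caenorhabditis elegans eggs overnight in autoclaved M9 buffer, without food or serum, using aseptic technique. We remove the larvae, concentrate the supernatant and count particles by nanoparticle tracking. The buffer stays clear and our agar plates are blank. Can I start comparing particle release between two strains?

The extra concern in worm vesicle work arises with parasites taken from an animal's intestine. They can bring along mycoplasma, which routine plates miss and particle counters register, so they need ciprofloxacin and specific testing of each harvest. Your larvae hatch from bleached eggs into autoclaved salts, with no host gut, serum or food to introduce it. You can therefore start the comparison with your present checks and no added antibiotic. Process a worm-free buffer blank, match larval numbers and viability across independent batches, and express the results as particles per larva.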